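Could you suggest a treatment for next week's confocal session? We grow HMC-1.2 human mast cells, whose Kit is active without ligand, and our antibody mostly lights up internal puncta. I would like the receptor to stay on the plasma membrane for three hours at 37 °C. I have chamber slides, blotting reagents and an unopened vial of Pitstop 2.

Most people would reach for Pitstop 2 alone, but that can divert mutant Kit into a filipin-sensitive route and get it degraded within your three hours. Add 50 µM Pitstop 2 and 1 µg/mL filipin simultaneously, and leave both on. Alongside your images, blot for mature Kit at about 160 kDa and normalise it to a loading control. You need surface staining plus a mature band comparable to vehicle. Findings vary between labs and rescue is unestablished in human cells, so first compare vehicle, each drug and the pair.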